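At a few millilitres per hour, the flow through a biofilm chamber can be too feeble to shift loose clumps of bacteria. They are imaged as attached biomass, flattering a strain that barely adheres. Every replicate channel repeats the error.

Assays of bacteriophage entry into mammalian cells have a similar bias. Particles that remain bound outside after washing are counted as internal, unless a soluble version of their receptor displaces them. Neither assay can by itself distinguish what belongs from what lies alongside.

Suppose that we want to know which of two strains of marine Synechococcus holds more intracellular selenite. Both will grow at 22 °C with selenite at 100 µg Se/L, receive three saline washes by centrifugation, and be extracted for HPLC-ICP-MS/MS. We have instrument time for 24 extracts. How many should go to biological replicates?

The design equates recovery with entry, so anything carried on the outside becomes a bias that averaging cannot remove. Surface selenite would behave like the bound phage, and the stickier strain could be declared the greater accumulator.

Plain saline leaves selenite on some marine algae, and phosphate removes more with little loss of organic selenium. For these cyanobacteria, that needs testing first. Spend twelve extracts on one split culture per strain, comparing one, two and three centrifugal washes in cold isotonic saline, with and without 25 mM sodium phosphate at pH 7.5. Extract selenite per cell should flatten out while organic peaks stay constant. If it is still dropping, test a fourth wash. If it has levelled off and the organic peaks have held, use the remaining twelve extracts for six independent cultures per strain, all given three phosphate washes.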